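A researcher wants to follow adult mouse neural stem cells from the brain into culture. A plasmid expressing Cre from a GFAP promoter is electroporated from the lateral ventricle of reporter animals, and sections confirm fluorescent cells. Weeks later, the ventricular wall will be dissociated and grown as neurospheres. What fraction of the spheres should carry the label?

A sphere inherits its label from its founder. The labeled fraction therefore equals the fraction of founders whose lineage received plasmid, multiplied by their probability of recombining. Adult electroporation mostly reaches the ependymal layer, whose labeled cells yield a few neurons in vivo but only short-lived 5-10-cell clusters in culture. The first factor is thus nearly zero, even after eight weeks, and promoter choice changes only the second. Remove the delivery step by inducing GFAP-CreERT2 reporter mice with tamoxifen. Since few protocols have been examined, verify your own positives by size and passaging.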